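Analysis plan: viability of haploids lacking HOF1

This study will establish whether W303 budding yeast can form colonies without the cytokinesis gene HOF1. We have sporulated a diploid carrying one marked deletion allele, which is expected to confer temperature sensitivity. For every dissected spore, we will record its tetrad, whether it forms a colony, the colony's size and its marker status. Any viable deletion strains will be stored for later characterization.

Viability will be reported for a stated medium and temperature. Using only YPD at 25°C would make HOF1 look essential, because W303 hof1Δ spores die there, although most grow on synthetic glucose medium at that temperature.

The primary dissection will therefore use nonselective synthetic complete plates, with supplements including adenine, tryptophan, leucine, histidine and uracil. Plates will stay at 25°C for about four to seven days, depending on growth, and small colonies will be counted.

Recovery will be calculated as mutant colonies divided by wild-type colonies, with a value near one expected. Tetrads with only two unmarked survivors will indicate death under that condition alone. If recovery is poor, we will split one sporulation between rich and synthetic plates at 25°C and a cooler temperature, and adopt the condition with the best ratio.

Patching, scoring and stock cultures will also use synthetic medium at 25°C. Several independent, typically small segregants will be frozen promptly, since vigorous ones may carry suppressors. The medium effect is unexplained, and we will not assume that it extends to other genes or backgrounds.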